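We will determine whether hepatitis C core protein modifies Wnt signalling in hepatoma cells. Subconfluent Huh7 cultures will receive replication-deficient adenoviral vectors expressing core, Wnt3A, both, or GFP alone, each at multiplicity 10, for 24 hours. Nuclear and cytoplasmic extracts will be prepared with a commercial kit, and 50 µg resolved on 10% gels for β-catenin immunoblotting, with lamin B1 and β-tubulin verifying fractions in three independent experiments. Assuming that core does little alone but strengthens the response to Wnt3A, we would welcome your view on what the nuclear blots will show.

Wnt3A inhibits β-catenin destruction, allowing the protein to accumulate and enter the nucleus. Replication-deficient adenoviruses deliver their genes with little viral gene expression in Huh7 cells. Co-infection raises the total multiplicity from 10 to 20, but mimicking cooperation would require that extra vector itself to drive β-catenin into the nucleus. Both doses are modest, and such an effect is unlikely within 24 hours.

The nuclear blots should therefore show a weak band near 92 kDa with GFP, a similar or slightly stronger band with core, a clear increase with Wnt3A, and the strongest band with both. Lamin B1 should be even and β-tubulin nearly absent. This pattern would support core enhancing Wnt3A-induced nuclear accumulation.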